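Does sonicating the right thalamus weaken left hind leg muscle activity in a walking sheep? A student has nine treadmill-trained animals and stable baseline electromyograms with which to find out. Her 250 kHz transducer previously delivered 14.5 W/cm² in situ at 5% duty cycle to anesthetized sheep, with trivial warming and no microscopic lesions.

Most people would reuse 14.5 W/cm². However, the measured change equals neural suppression plus any reaction to the exposure, and anesthesia held that second term at zero. Once awake, most sheep may jerk or shake their heads, overwhelming a suppression of several percent. Isolating the first term therefore requires eliminating the second. Sonicate each animal for ten seconds, decreasing the intensity between tries until reactions disappear. Roughly a third, about 5 W/cm², typically remains and can still yield measurable suppression. The estimate is preliminary, so verify both calmness and effect individually.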